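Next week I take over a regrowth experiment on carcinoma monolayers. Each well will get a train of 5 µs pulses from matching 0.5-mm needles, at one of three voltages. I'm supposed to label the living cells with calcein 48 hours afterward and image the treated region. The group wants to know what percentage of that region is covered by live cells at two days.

Is two days too late? It could be for a lethal threshold, since propidium lesions are largest at 2–4 hours and can shrink afterward. That varies between labs, so for threshold work I'd compare early and late borders myself. But our question is coverage at two days, and any recovery belongs in the answer. These pulses are also far shorter than the 100 µs ones that make thin cathodes bubble.

I'll use our needles, image at 48 hours alongside unpulsed wells, and report calcein-positive area as a percentage of the region.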